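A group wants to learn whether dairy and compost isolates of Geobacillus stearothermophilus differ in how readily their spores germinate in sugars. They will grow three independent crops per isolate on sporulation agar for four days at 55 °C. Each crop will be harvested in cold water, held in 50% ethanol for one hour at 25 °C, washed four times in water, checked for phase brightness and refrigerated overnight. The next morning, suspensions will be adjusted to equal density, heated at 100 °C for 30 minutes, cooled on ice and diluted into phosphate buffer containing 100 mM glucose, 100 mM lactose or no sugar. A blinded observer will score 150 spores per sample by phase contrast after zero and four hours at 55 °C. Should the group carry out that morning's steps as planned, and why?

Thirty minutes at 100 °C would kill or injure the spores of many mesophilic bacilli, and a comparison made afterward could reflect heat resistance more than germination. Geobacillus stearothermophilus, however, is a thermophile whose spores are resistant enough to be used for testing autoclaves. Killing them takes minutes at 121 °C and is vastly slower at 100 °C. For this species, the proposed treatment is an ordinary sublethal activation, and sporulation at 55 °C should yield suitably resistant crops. Surviving the heat does not guarantee that a spore will still respond to sugar, however, and there is a difficulty here that has been observed experimentally and could not be worked out from the protocol. An hour in 50% ethanol is already an activation treatment for Geobacillus. When spores treated that way are washed and then heated at 100 °C for 30 minutes, they can lose nearly all their response to glucose and lactose, with no more than about one in twenty germinating in four hours. The cause has not been established, and only a few strains have been examined.

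The group's plan follows exactly that sequence. Their crops could look bright and healthy, then barely germinate, inviting the false conclusion that neither dairy nor compost isolates respond to sugars.

They should drop the boiling and the cooling on ice, and take the density-matched, ethanol-treated spores straight into the three buffers at 55 °C, with blinded scoring as planned. A heated aliquot of one crop, run alongside, would cheaply show whether the loss occurs in their hands. The previous day's ethanol should supply all the activation they need.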